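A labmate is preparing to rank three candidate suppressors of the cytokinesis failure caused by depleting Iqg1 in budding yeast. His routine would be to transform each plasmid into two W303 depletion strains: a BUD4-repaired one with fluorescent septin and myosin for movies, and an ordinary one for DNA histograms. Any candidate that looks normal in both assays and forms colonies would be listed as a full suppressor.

The assays are suitable, but each candidate needs to pass them all in one host. Ordinary W303 has truncated Bud4, and that can affect the verdict. When DMA2 is overexpressed, TEM1-Q79L brings back growth and septin clearance with either form of Bud4, whereas cytometry shows full division only with the truncated form. Whether Iqg1 depletion behaves similarly is unknown, and using one host is a cheap safeguard that also saves transformations.

He should keep the imaging host, verify its BUD4 allele, and use wild-type and empty-vector depletion controls with that allele. After filming, he should arrest those same transformants in G1, release them under depletion conditions, and follow DNA content. Septin clearance, constriction, division and growth each get their own column.

For a candidate whose 1C peak fails to reappear, wall digestion will show whether the cells are merely stuck together. A candidate that passes the other assays and regains 1C normally, while the empty-vector control does not, goes on the list as a full suppressor in that background.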